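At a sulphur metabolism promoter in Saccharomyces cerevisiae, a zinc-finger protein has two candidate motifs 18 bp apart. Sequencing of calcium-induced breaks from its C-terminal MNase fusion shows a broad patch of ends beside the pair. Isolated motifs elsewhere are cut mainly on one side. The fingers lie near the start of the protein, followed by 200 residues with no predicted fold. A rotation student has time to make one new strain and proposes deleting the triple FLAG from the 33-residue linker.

**Question 1: What is the deletion likely to achieve?**

It will probably achieve very little. The tether includes everything flexible between the fingers and the enzyme, and the 200-residue tail would remain. Nor is this a harmless habit to carry to other proteins. FLAG residues provide reach, and removing them can leave a terminus that sits far from DNA unable to deliver any cuts.

**Question 2: What would be a better use of the one strain?**

Place MNase at the N terminus, near the fingers, and preserve the full linker. Terminus position appears to influence the pattern more than linker length does. Only a few factors support this, so compare the new strain with the existing one, first confirming on a gel that it cuts in response to calcium.

**Question 3: If two peaks appear, are both motifs bound?**

They may not be, because the new fusion could cut both flanks of one site. Build its average profile from oriented, strong, isolated motifs after subtracting equally normalised free MNase counts. Later, mutate each candidate separately to confirm the assignment.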